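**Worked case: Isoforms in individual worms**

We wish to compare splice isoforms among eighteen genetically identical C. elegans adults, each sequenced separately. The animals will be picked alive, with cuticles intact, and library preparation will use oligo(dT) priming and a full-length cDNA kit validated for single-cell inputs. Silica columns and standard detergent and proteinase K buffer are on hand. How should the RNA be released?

The obvious concern is scarcity, but a kit that handles one cell can handle a worm's RNA.

More important is the barrier, because dissolving one takes time, and unstabilised molecules can lose their original form meanwhile. Respiratory syncytial virus illustrates this, as its F protein spontaneously refolds during refrigeration while remaining detectable in total.

During cuticle digestion, RNA likewise persists in altered form, probably cut by worm nucleases. Oligo(dT) priming then captures mainly 3′ fragments, losing upstream splice junctions and making identical animals appear different.

The cuticle should therefore be broken mechanically. Proteinase K lysis substantially degrades the RNA at no visible cost in yield, while bead-milling intact worms recovers a similar amount essentially undamaged. Begin with one washed worm in 350 µL of RLT, 1% beta-mercaptoethanol and a 5 mm steel bead. Mill promptly at 20–30 Hz for 2 minutes, repeat, centrifuge and purify. Because the integrity evidence comes from pools, first establish an RNA Quality Number of at least 8 on triplicate pools of 30, then check each individual's cDNA lengths and gene-body coverage.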